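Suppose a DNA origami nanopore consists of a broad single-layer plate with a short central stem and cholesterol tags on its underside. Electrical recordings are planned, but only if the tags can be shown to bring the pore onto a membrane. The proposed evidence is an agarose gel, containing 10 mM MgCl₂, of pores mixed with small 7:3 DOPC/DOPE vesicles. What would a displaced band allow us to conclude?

Start from what displaces a band. Vesicles migrate poorly, so origami attached to them lags, whatever holds it there. A tagged pore has two possible routes to attachment: its cholesterol, and the nonspecific adsorption that can occur with Mg²⁺ present. One shift cannot distinguish them.

An untagged pore lacks the first route. Running it with and without the maximum lipid concentration therefore tests the second, provided that the buffer is the usual one, since extra NaCl might suppress the signal. This route cannot be assumed present or absent, because laboratories' findings conflict and the gel evidence is not quantitative.

If magnesium opens that route, removing it everywhere closes it. So repeat the pair with pores and vesicles in 50 mM HEPES, 500 mM NaCl, pH 7.6, and with magnesium-free gel and running buffer. Since magnesium also protects the fold, require intact shapes by atomic force microscopy and a single sharp lipid-free band.

It follows that an untagged shift in both buffers needs some other explanation. Proceed to recordings when intact tagged pores shift under conditions in which untagged pores do not, keeping the usual buffer if it passes that test.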